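**Handout: What did you actually sample?**

In a fruit fly larva's developing wing, patches of slow-growing Minute cells occupy less area in males than in females. Nobody knows why. An unsexed batch that happens to be mostly male can therefore suggest that these cells are losing more heavily to their neighbours. Any uneven population can mislead when groups draw on different parts of it.

**Exercise**

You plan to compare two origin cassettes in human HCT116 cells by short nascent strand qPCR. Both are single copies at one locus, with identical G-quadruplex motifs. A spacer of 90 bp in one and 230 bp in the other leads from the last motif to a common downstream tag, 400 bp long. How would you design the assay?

**Solution**

An amplicon samples just one part of an uneven signal, and unequal sampling can manufacture a difference. Its distance from the motifs is the counterpart of larval sex. A common pair in the tag would sit 140 bp closer in the short cassette, possibly flattering it. Similar shifts can change the signal about twofold in chicken cells, although human cells need checking.

Hold distance constant, even though this means different primers. Centre amplicons 240 bp into the short cassette's tag and 100 bp into the long one's, making both distances 330 bp. Calibrate on each line's genomic DNA. Then run both pairs on two clones of each cassette and plot enrichment against distance. Equally strong origins should fall on one curve.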